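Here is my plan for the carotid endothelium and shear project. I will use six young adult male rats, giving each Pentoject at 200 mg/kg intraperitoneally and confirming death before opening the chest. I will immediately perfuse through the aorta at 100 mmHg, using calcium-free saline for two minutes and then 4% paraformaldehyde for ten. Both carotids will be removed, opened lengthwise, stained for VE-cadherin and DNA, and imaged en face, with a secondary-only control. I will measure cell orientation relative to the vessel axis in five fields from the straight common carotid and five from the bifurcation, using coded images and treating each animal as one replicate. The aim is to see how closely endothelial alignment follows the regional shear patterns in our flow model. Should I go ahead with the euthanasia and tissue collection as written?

Endothelial cells take hours to reorient when flow changes, and that works in your favor. The alignment you want to measure was established during life, while the interval between circulatory arrest and fixation will last only minutes. Concentrated pentobarbital is alkaline and can damage tissue it contacts, but you are injecting into the abdomen, and it reaches the carotids diluted and buffered by blood. It will lower pressure and relax the vessels, which would concern me for rapid signaling measurements. It should not turn the cells to face another way.

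The calcium-free saline deserves a thought because VE-cadherin needs calcium to hold neighboring cells together. Prolonged depletion, especially with a chelator, can break up the outlines you intend to trace. Your flush lasts two minutes, contains no chelator and is followed directly by fixative, so I expect readable borders. Slight junctional loosening would leave each cell's long axis intact, and prompt flushing also limits clotting. Fixing at 100 mmHg then holds the wall near its working dimensions, avoiding the lengthwise folds of a collapsed artery that could imitate alignment.

Your two regions will not behave equally well on the slide, however. The common carotid opens into a flat strip with an obvious axis, whereas the bifurcation is curved and has several. If a branch swings sideways during mounting and you measure against the common carotid, every cell in that field acquires the same angular error. That could look like a departure from the predicted flow direction. It would have little effect on the spread of angles within the field, and you can handle it at imaging without altering how the animals are treated.

I am confident that your procedure will preserve orientation, though six rats will establish a large regional contrast better than a subtle one. Go ahead with the euthanasia and collection as written, and take a low-magnification overview of each mount so that every field can be referred to its local vessel axis.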